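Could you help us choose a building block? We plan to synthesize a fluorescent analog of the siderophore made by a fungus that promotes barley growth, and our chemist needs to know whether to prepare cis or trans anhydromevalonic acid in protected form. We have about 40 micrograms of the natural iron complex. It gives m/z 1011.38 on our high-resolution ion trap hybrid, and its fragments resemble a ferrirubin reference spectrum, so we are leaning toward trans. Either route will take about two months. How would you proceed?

Hold the synthesis until you have fragmented the compound without its iron. Ferrirhodin, the cis isomer, would also resemble your reference, because the two ferric complexes yield much the same fragments. Their free ligands behave differently enough to guide your choice without chemical degradation.

First, take a small aliquot in water, as this procedure comes from milligram-scale work and you should check recovery. Add excess 8-hydroxyquinoline and hold it at 60 °C for half an hour. Wash with chloroform five times, then clean up the retained aqueous layer on C18.

Second, infuse the product using positive electrospray. A shift of −52.91 Da, to m/z 958.47, shows that the metal is out. Select this [M+H]⁺ peak even if a metal adduct is taller.

Third, collect ion trap fragments at around 35% normalized collision energy. Repeat at higher and lower values so that your decision does not depend on one setting.

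Fourth, let the overall pattern choose the route. Prepare the trans building block if m/z 828.399 is a major peak among many. It arises when an internal hydroxyornithine residue is expelled and the ion keeps all three acyl groups. Look also for 716.35, from acylhydroxyornithine loss, and for weaker signals at 759.39 and 629.31, where serine leaves with an acyl group or with acylhydroxyornithine. Prepare the cis building block if you see mainly 846.42, 734.37 and 622.32, from consecutive acyl losses of 112.052 Da, with little loss of ring residues.

Fifth, verify any 828 signal at a resolving power of about 100,000. Its distance from the precursor should be 130.074 Da for hydroxyornithine. A gap of 130.063 Da means acyl plus water, a minor cis pathway. These differences withstand imperfect calibration better than absolute masses do.

Finally, tell your chemist that this is an MS/MS assignment from an empirical rule, supported by few compounds and untested for mixed side chains. If the pattern falls between the two descriptions, run authentic iron-free standards before committing two months.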